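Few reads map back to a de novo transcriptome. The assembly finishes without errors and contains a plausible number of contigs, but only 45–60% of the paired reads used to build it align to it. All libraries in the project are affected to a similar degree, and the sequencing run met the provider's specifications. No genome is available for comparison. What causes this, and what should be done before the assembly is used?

The likeliest cause is the way the reads were mapped or the assembly was filtered, followed by reads that assembled poorly. A good assembly usually recruits at least 80% of its reads, so resolve this before using it for expression analysis or claims that genes are absent.

The quickest test is to map a million trimmed pairs to the raw, unfiltered assembly with Bowtie2, using --local -X 1000 and no strand restriction. Compare the overall and concordant alignment rates, then work through these causes:

- The mapping or counting was wrong. If the rate recovers, look for untrimmed reads, a wrong strand setting, a tight insert limit, or multimapping reads being left out of the total. Isoforms make multimapping normal.
- The assembly was filtered too hard. If only the raw version maps well, relax the filters. Keeping only coding sequences or longest isoforms discards sequence that many reads came from.
- The pairs are faulty. High overall but low concordant alignment suggests mates out of order, very short inserts or fragmented contigs. Check read names and insert sizes, and retrim both mates together with fastp.
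- The libraries contain much rRNA, foreign RNA or genomic DNA. Screen unmapped reads with SortMeRNA and Kraken2, and BLAST a few hundred. Remove rRNA and contaminants, then reassemble. Genomic DNA tends to give thin, unstranded, noncoding coverage, and heavy contamination calls for DNase treatment and new libraries.
- The assembly is fragmented by low depth, degraded RNA or high polymorphism. Many fragmented BUSCOs support this. Try rnaSPAdes or, for a highly variable species, assemble one individual, then merge assemblies with EvidentialGene if necessary.
- The assembler and trimming were poorly matched. SOAPdenovo-Trans can give low mapping and BUSCO scores, especially on lightly trimmed reads, probably because leftover errors or adapters disrupt its graph. If you used it, try Trinity, which tolerates light trimming, or reassemble after Rcorrector and Trimmomatic (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30), even if a quarter of the reads go. The best settings vary, so also try k = 21 and compare both scores.

If the cause remains unclear, assemble the unmapped reads separately. Long coding contigs from your organism reveal missed transcripts that should be added back.

Afterwards, aim for over 80% mapping and a BUSCO score appropriate to the tissue, often 80 to 95%. A lower mapping rate is acceptable if completeness is good and the unmapped reads are demonstrably unwanted material.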